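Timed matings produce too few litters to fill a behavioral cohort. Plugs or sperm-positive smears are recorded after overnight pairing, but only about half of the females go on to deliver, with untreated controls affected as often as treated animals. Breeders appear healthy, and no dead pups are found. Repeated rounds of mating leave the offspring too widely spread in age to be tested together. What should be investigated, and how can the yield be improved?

The likeliest explanation is that mating is not establishing pregnancy, since plugs and sperm show only that copulation occurred. With controls equally affected, investigate the males first, then the females and housing. Some inbred mouse strains deliver little better than this normally, so check the expected rate too.

Start by tabulating outcomes by sire. Failures clustered under particular males suggest subfertility or overuse. Use proven males about three to eight months old, rest them for several days between matings, and replace any with three consecutive failures. If failures follow female age, use animals about two to four months old. Pair them in proestrus, or early estrus for mice, as judged by cytology. Smear gently, because cervical stimulation can cause pseudopregnancy.

Next, weigh females on the day of detection and on days 7, 10 and 14. Pregnant mice usually gain about 2 g or more by day 10, and rats are clearly gaining by day 14. No sustained gain suggests failed conception or very early loss, while gain followed by a stall suggests resorption. An abrupt drop at term suggests a litter was born and eaten, so check twice daily around delivery. If uncertain, examine a few nondelivering females for uterine implantation sites.

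Failures spread across breeders point toward the environment. Verify that nights are really dark, reduce vibration and cage changes, and supply breeder diet and nesting material. Keep mated mice away from unfamiliar males and their bedding, which can block implantation. Resorptions or continued poor yield warrant veterinary review and infection screening.

For the next cohort, mate in one window of three or four nights, aiming for a little over twice as many mated females as litters needed. In mice, adding soiled male bedding three days before pairing helps synchronize estrus. If numbers still fall short, buy timed-pregnant females where the treatment schedule permits, or test successive batches at the same age, balancing treatments within each and accounting for batch and litter in the analysis.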